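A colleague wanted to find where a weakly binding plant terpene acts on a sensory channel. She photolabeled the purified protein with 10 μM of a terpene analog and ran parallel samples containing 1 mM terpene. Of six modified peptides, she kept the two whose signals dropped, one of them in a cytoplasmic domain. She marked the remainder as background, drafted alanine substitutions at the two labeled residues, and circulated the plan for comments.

The plan's main weakness is the word "background." Those four peptides should be reported as unresolved. Even a 100-fold excess of a weak ligand may leave a true site labeled, because the analog may outcompete it or bind alongside it. Evidence for such misses is limited, and her filter is acceptable if she wants only a few confident hits.

For a fuller map, she should titrate the analog from 3 to 100 μM and calculate the labeled fraction of each peptide. Sites that label early and plateau deserve replicate competition at the lowest measurable probe concentration. Protected ones rank first. Reproducible, unprotected ones rank second and advance with support from a structure, simulation or functional data. Nonsaturating ones rank last. The cytoplasmic hit should be demoted if the channel still responds to terpene without that domain.

Her substitutions may also miss, since an adduct can lie 5–11 Å from the parent's pocket. She should dock both compounds in the terpene-stabilized state, mutate the lining, and measure baseline activity alongside the terpene response.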